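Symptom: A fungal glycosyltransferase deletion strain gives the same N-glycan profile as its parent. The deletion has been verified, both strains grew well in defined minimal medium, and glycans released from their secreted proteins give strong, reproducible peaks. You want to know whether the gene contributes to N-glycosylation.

Check the medium first, because a deletion cannot remove a product that the parent is not making. Wild-type *Aspergillus fumigatus*, for example, makes detectable Och1-dependent glycans in Sabouraud broth but resembles the mutant in minimal medium.

1. Regrow the parent, the mutant and a constitutively complemented strain in both media. Three days at 37 °C is a working condition for *A. fumigatus*. Evidence is limited to one strain background, so pilot several media for other genes or fungi.
2. Use one batch of each medium, and process uninoculated broth as a blank.
3. Profile total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards, looking well beyond Man9.
4. Accept peaks that occur in the parent, are missing from mutant and blank, and return with complementation. Confirm their identity by mass spectrometry and mannosidase digestion.

If only the constitutive strain has extra peaks, the enzyme works but is probably not induced, so try further media. If all three strains match, check expression and consider redundant enzymes before ruling out a role.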